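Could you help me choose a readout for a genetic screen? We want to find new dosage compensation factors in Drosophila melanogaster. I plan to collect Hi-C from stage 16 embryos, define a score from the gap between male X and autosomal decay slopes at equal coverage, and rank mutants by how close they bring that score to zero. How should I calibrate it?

The male X is unpaired while the autosomes are paired, and this probably contributes to its slope being about 0.1 shallower at equal coverage. Abolishing compensation therefore need not bring your score to zero, and a mutant that loosens autosomal pairing might look like a hit.

Fit active and inactive chromatin separately, include the female X, and keep the X and autosomal slopes visible individually. Then disrupt compensation alone in males. If the X slope moves beyond replicate variation, use that movement as your scale. If it stays put, screen on X-linked expression instead.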